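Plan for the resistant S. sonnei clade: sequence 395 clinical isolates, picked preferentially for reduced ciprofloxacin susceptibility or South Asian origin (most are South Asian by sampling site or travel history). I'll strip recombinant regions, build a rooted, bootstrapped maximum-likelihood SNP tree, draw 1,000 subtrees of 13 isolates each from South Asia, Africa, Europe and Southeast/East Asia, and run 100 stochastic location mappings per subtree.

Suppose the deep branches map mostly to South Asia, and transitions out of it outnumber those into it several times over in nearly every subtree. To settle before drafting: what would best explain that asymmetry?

Let's start with the pile of South Asian isolates, since location mapping tends to favour the commonest label. We draw 13 per region, so that numerical advantage is gone before we map anything. Deep South Asian branches then have to come from where those isolates sit in the tree.

Does equalising numbers cancel everything, though? We admitted South Asian isolates whatever their susceptibility, while others entered mainly through reduced susceptibility. We could therefore miss susceptible ancestors elsewhere, and all 1,000 subtrees would inherit that gap. But to reverse our reading, the filter would have to hide early members of the resistant clade itself. A single gyrA mutation already reduces susceptibility, so even early, partly resistant isolates qualify from any region. The gap mainly weakens claims about the fully susceptible ancestry, and we can check it by remapping only isolates that meet the susceptibility criterion.

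So the best explanation is that the clade diversified in South Asia and was exported repeatedly, leaving foreign clusters nested within South Asian diversity, with little return flow. We can draft it as the likely source among the sampled regions, treating transition counts as inferred lineage movements rather than numbers of imported cases.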